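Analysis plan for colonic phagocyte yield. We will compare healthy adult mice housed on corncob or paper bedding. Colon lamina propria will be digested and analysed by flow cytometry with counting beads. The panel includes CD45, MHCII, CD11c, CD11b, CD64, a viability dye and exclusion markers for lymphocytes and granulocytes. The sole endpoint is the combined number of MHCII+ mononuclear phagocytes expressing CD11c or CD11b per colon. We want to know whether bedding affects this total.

We considered whether the endpoint requires additional markers. In healthy mouse colon, the CD64−CD11c+CD24+CD103−CD11b+ gate contains CD14+CD26+ dendritic cells and CD14+CD26− macrophages alongside conventional dendritic cells. A study that counted dendritic cells would need CD14 and CD26 together, because CD64 exclusion retains those macrophages and CD14 exclusion loses those dendritic cells.

Our endpoint assigns no lineages. Both subsets express MHCII, CD11c and CD11b, so each enters the total whatever it is called. Separating them and adding them back would give the same number.

We will gate live CD45+ single cells, remove lymphocytes and granulocytes, and select MHCII+ cells expressing CD11c or CD11b, counting each event once. CD64+ and CD64− cells will both be retained. Bead recovery and the fraction of the digest stained will be used to calculate cells per colon, with the whole colon processed in both groups.

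The result will be reported as total MHCII+ mononuclear phagocytes. We will proceed with the existing panel and compare that total between bedding groups.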